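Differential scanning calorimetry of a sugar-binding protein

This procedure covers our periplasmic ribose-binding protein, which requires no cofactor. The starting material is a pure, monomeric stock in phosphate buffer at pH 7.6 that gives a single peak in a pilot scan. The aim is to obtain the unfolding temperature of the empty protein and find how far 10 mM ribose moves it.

Most people would dialyze the stock and scan it against the dialysate. That matches the cells, but it can leave accidentally acquired metal on the protein's surface, where it may push the peak upward. The size of this error cannot be predicted, so measure it.

1. Save untreated portions to provide the comparison.
2. Rinse Chelex in buffer until it stops raising the pH.
3. Tumble protein, dialysate and ribose stock separately for an hour with roughly 50 mg of resin per mL. At 10 mM, sugar carrying 0.1 mol% metal would reintroduce 10 µM.
4. Collect the resin-free solutions in metal-free plastic and verify pH and protein concentration so the scans are comparable.
5. Scan both preparations three times, with and without ribose, using fresh aliquots at the same rate.
6. If treatment clearly lowers the peak temperature, look for agreement with 1 mM EDTA and recovery with one equivalent of the suspected metal. Recovery argues against damage.
7. Take the baseline and shift from treated samples. Check separately for carried-over sugar, which Chelex leaves behind.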